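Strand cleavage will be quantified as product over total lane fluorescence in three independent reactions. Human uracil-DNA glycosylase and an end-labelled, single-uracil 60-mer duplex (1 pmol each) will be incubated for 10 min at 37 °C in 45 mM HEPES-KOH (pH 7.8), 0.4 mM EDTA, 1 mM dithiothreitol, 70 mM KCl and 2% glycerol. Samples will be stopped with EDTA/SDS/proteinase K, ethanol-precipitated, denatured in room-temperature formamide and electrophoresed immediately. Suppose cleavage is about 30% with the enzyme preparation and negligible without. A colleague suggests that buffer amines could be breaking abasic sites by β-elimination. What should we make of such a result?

We will read this as real strand-cleaving activity in the enzyme preparation, cutting about 0.3 pmol of substrate in 10 minutes. The no-enzyme lane contains no abasic sites, so the buffer suggestion has to be judged on chemistry. Amines promote β-elimination chiefly by forming an iminium intermediate with the opened sugar, which requires a primary or secondary amine. HEPES has only tertiary amines. Reaching 30% in 10 minutes would also require an abasic-site half-life of about 20 minutes, whereas at this pH and temperature it is roughly days. The prompt work-up, without heating or alkali, should add little breakage. Buffer chemistry is far too slow to account for the result.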